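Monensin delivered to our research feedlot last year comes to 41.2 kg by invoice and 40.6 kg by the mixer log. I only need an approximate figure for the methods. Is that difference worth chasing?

No. The gap is 0.6 kg, about 1.5%, which ordinary weighing error, handling losses or a little leftover premix could explain. Write "approximately 41 kg of monensin, based on supplier invoices", since both records round to that figure.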